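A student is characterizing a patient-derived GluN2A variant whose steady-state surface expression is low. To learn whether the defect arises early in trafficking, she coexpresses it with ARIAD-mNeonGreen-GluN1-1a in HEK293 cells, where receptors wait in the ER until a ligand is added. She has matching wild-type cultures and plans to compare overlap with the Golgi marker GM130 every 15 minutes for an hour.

**1. What should she expect from the wild-type time course?**

It will probably be flat. GluN1/GluN2A is delivered to the surface during that hour with no measurable Golgi buildup, so a variant stuck in the ER could produce the same graph. Flatness does not prove Golgi bypass, since fast transit could also explain it.

**2. Which measurement would separate the two receptors?**

She should measure surface delivery after 60 minutes with and without 1 µM ligand. She fixes for seven minutes in 4% paraformaldehyde, labels unpermeabilized cells with anti-mNeonGreen and a spectrally distinct secondary, and fixes again. For 50 or more cells per condition from independent transfections, she divides background-corrected surface staining by whole-cell mNeonGreen and sets released wild type to 1. A deficit resembling the steady-state one supports an early defect, provided internalization is unchanged.

**3. How can she tell whether this applies in her hands?**

Findings differ among laboratories, so she should run GluN1/GluN3A at 0 and 30 minutes. If its Golgi signal rises while wild-type GluN1/GluN2A stays flat yet reaches the surface, surface staining is the right choice.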